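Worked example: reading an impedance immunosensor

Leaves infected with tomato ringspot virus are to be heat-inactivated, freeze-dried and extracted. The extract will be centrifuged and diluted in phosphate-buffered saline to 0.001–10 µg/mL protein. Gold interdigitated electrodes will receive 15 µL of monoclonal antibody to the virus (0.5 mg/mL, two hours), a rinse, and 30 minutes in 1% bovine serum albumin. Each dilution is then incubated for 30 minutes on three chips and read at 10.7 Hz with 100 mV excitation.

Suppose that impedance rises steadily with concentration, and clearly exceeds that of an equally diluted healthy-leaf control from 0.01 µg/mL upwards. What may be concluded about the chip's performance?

My first question is what else could make impedance climb as more extract is added. At 10.7 Hz the reading is sensitive to the electrode surface, so leaf proteins or phenolics sticking there could give a concentration-dependent signal. To explain this result, though, they would have to stick much more from infected extract than from healthy extract. The healthy control contains broadly the same plant material at the same dilution, and it meets the same antibody and albumin block. Infection does change leaf composition, but at 0.01 µg/mL I would not expect those changes to produce a clear separation on a blocked surface. At such dilutions the saline also sets the conductivity, so differences in leaf salts should be negligible.

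Could another virus be responsible? It would have to be present in the infected leaves, absent from the healthy ones and bound by this monoclonal antibody. Nothing suggests a mixed infection, and the virus the antibody recognises is known to be there. Cross-reaction with related nepoviruses is a question for later field use, but it is an unlikely explanation for these readings.

I also consider whether heating and freeze-drying damaged the epitope. That would tend to weaken the signal, and the observed separation suggests that enough recognisable antigen survives.

I conclude that the chip detects tomato ringspot virus antigen in this leaf extract, responds in a concentration-dependent way and distinguishes infected from healthy material from 0.01 to 10 µg/mL. Its working detection limit is about 0.01 µg/mL, or 10 ng/mL, the lowest tested level that gave a clear difference. That figure refers to total extract protein, of which the virus is only a fraction, so it will vary with how heavily the leaves are infected. A claim that the chip also discriminates against other viruses would require testing them.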